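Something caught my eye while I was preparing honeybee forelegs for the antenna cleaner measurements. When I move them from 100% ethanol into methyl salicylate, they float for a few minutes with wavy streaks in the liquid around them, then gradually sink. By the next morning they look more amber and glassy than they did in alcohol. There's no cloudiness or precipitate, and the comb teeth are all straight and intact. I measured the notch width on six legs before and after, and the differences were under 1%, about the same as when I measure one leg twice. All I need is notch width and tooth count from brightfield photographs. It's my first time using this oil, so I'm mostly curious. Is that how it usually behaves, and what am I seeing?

Yes, that is how methyl salicylate usually behaves, and your legs sound fine.

The oil is much denser than ethanol, about 1.18 against 0.79 g/mL, so legs full of alcohol float and then sink as it is replaced. The wavy streaks, called schlieren, appear where the two liquids mix and bend light differently. The glassy look is the clearing itself: the oil's refractive index, about 1.54, is close to that of cuticle, so less light scatters and the natural amber colour shows through. The absence of cloudiness means your dehydration was good.

With intact teeth and width changes no larger than your repeat measurement error, you can go ahead and photograph them. Support the coverslip so it does not press on the notch, and close the condenser diaphragm a little if the teeth look faint. Use glass dishes, because the oil attacks polystyrene, and work with gloves and ventilation.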